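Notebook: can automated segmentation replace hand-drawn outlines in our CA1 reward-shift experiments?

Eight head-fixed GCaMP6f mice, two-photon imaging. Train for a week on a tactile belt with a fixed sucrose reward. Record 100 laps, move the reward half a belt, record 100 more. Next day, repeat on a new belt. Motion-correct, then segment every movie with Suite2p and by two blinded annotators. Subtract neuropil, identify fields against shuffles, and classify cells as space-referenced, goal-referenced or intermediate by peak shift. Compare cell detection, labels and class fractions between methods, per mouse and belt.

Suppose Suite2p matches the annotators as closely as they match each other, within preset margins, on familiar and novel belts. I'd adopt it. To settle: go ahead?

The decision is whether Suite2p can stand in for hand outlining in this experiment, so agreement between two annotators is a sensible benchmark. Hand outlines are imperfect, but their disagreement measures the variation already being accepted.

One concern is that the methods could select different cells. Suite2p's usual detection favours active neurons, whereas people may favour bright, clearly outlined somata. Good agreement among shared cells could then conceal different populations. However, the plan compares detection and class fractions as well as individual labels, so selection strong enough to change the biological answer should be visible.

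Dense packing in the CA1 pyramidal layer creates another risk. An outline merging a space-referenced cell with a goal-referenced neighbour could yield a misleading peak shift, and residual neuropil could add reward-related activity. If Suite2p suffered more from either problem, its labels should disagree with the annotators' more than theirs do with each other. The supposed result excludes that within the preset margins.

Licking and slowing at the reward can also cause axial movement that ordinary motion correction leaves behind, potentially mimicking fields that follow the reward. Both methods receive the same movies, though. A shared artefact would affect the interpretation of goal coding without giving any reason to prefer manual outlines.

Finally, performance might change when a new belt recruits different cells or produces less stable fields. Comparing results per mouse on both familiar and novel belts tests this directly. Each reward shift happens within a session, so classification does not depend on tracking cells across days.

None of these risks undermines the proposed decision. Go ahead as planned, and adopt Suite2p if it meets the preset margins. That result would justify fairly high confidence that switching carries little risk of changing the conclusions for this preparation and task.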